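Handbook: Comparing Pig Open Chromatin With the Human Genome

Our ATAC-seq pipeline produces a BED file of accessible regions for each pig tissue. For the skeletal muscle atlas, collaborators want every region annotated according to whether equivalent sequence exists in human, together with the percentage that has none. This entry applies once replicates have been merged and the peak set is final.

Use both pairwise chains and an independent multispecies alignment, and label a region non-alignable only if neither places it. Each misses sequence that the other finds, whichever assay produced the intervals.

1. Download pig-to-human chains and the Ensembl EPO mammalian alignment, and reconcile assembly versions. Avoid alignments assembled from those same chains, because they inherit the same omissions.
2. Run liftOver with minMatch 0.1. This admits partial matches, although no setting retrieves sequence that the chains omit.
3. Search EPO with the entire peak set, requiring at least one pig base paired with a human base. A gap does not count, since it supplies no human sequence.
4. Tally regions placed by both, chains only, EPO only, and neither. Similar totals can conceal quite different sets of regions.
5. Verify that shared placements coincide, and examine neighboring genes for some single-source placements, because errors from both sources enter the union.
6. Give collaborators the "neither" percentage. If EPO cannot be used, write "not mapped by liftOver", because that figure probably overstates how much sequence is non-alignable.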